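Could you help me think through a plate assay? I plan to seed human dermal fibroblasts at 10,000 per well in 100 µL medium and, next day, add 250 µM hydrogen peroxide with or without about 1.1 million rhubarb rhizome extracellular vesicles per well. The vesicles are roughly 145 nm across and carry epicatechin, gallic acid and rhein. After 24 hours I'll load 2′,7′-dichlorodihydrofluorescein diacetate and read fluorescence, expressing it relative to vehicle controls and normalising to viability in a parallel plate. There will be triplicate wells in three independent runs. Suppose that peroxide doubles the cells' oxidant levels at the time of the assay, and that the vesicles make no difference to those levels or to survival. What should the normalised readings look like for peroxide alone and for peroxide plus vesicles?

Both groups should read about twice the vehicle control, with no difference between them beyond ordinary scatter. Probe oxidation isn't perfectly proportional to oxidant levels, so the rise may not be exactly twofold, but it should be the same with and without vesicles.

Cellular esterases remove the probe's acetate groups, and oxidation then converts it to fluorescent dichlorofluorescein. Equal oxidant levels should therefore give equal signal per living cell. If peroxide kills some cells, the raw fluorescence will be lower, but both peroxide groups lose the same fraction and receive the same viability correction.

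Since the vesicles carry phenolics, it is reasonable to ask whether these could quench the dye and make the vesicles look protective. That depends on how much you are adding. A 145 nm sphere has a volume of about 1.6 × 10⁻¹⁵ mL, so 1.1 million of them amount to roughly 2 ng of material. Even if that were entirely phenolics, at around 250 g/mol, it would give only about 70 nM in 100 µL. A generous loading of a few percent gives a few nanomolar, against a probe usually loaded at around 10 µM.

That is far too little to absorb appreciable excitation or emitted light. Collisional quenching generally needs millimolar concentrations, and even if the cells took up and kept all that cargo, it would reach only roughly 10 µM inside them. Quenching will not measurably lower your readings at this dose.

With vehicle set to 1, expect peroxide alone and peroxide plus vesicles each to come out near 2. Average the triplicates within each run and compare the three run means, which should show a clear peroxide effect and no consistent vesicle effect.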